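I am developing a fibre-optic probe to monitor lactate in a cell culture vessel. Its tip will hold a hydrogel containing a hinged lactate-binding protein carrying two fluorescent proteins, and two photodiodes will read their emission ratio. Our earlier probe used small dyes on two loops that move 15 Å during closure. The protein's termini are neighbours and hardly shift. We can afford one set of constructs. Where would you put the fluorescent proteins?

Attach them to the termini and leave the binding protein intact. Your dye sites may not tolerate two bulky proteins, which can obstruct folding or closure. Neighbouring termini can still give a good signal, probably because closure rotates the fluorophores and FRET depends on orientation as well as distance.

Screen all pairings of native and circularly permuted donors and acceptors. Keep those whose emission peaks move oppositely with lactate, then recalibrate in the hydrogel. Comparative evidence is limited, so try loop insertions if this library fails.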